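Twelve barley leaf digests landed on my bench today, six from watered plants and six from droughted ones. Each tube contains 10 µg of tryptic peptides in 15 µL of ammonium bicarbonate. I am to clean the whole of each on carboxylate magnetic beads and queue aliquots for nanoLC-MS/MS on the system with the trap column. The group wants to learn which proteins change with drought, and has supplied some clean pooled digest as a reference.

Do these need a carrier during clean-up? That matters at roughly 10–250 ng, where losses, probably through adsorption, take a noticeable share of the peptides. For such samples on a trap system, I would add 0.01–0.1% mixed-length polyethylene glycol beforehand. These tubes each hold 10 µg, forty times the top of that range. Surface losses will be a small fraction of the total, and I would expect no extra identifications from a carrier. Ordinary additive-free SP2 is the right choice.

1. I'll randomize the processing order so that watering treatment is not tied to handling time.
2. I'll mix hydrophilic and hydrophobic carboxylate beads 1:1, wash them and suspend them at 50 µg/µL. Each digest gets 6 µL, which is enough for 10 µg without scaling up.
3. That makes 21 µL of aqueous liquid, so I need nineteen volumes of acetonitrile, or 399 µL, to reach 95%.
4. After pipetting to mix, I'll leave the tubes for 5 minutes, put them on the magnet for 2 minutes and draw off the supernatant.
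5. I'll wash the beads twice, resuspending them in 500 µL acetonitrile and collecting them on the magnet each time.
6. I'll release the peptides with two 54 µL portions of 2% acetonitrile and combine the portions for each sample.
7. A 10 minute spin at 20,000 × g will bring down stray beads, and the supernatant goes into a fresh tube.
8. I'll concentrate, acidify and make up the injection vials as usual, then load equal amounts suited to the column.

The pooled reference can run at intervals through the queue so that I can follow peak widths, retention times and signal. If those hold steady, I'll proceed to the comparison of watered and droughted plants.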